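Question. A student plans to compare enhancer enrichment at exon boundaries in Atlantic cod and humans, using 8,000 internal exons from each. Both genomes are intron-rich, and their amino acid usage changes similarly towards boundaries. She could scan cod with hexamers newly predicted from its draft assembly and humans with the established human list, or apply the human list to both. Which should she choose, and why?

Model answer. The first design ties each subject to a separately built instrument, one of them uncalibrated. Any bias in that instrument is inseparable from a real difference between subjects. Here the new cod list is the uncalibrated instrument. If it favours sequence typical of exon interiors, it will understate boundary enrichment, and she may wrongly infer that cod relies less on enhancers.

Whether the cod list does so is unknown, but native origin is no guarantee. Zebrafish RESCUE-ESE hexamers are predominantly C-rich and A-poor, and favour amino acids avoided near zebrafish boundaries, which nevertheless closely resemble mammalian ones. They probably include prediction artefacts. The second design is the better starting point, and the similar amino acid trends make borrowing reasonable. It would be inappropriate where trends differ, as at nematode 5′ exon ends.

She should still test both lists before scanning. She should compare the composition of shared and species-specific motifs with coding sequence and verified enhancers. She should then score each amino acid's representation in each list against random sets drawn at genomic codon frequencies, and rank-correlate the scores with cod's frequency slopes over codons 2 to 34. If the human list gives a negative correlation, she can use it for both species, reporting cod-only motifs separately.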